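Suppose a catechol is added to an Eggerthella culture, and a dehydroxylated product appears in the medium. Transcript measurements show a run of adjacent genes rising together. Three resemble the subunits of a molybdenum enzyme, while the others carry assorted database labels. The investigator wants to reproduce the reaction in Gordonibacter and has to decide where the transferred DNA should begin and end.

Bacteria tend to switch on an enzyme together with the proteins that make it work. Shared induction therefore reflects what the cell uses, whereas a database label reflects resemblance to something already described.

It follows that an unfamiliar helper will have an unhelpful label, and selecting by label will discard it. Since one missing helper can abolish activity, even subunits plus recognizable maturation genes can yield nothing. Dopamine dehydroxylation in Gordonibacter depends on all of dadhD–H, including helicase-domain and hypothetical genes, although the predicted membrane anchor is dispensable.

The starting insert is therefore the subunits, their regulators, and all co-induced neighbors. For tandem enzymes, add any shared accessory block at the array's end, because constitutive genes give no induction signal. Take these helpers from the enzyme's own cluster, since sets need not be interchangeable.

Expression cannot prove that each gene is necessary, and necessity has been mapped at only one locus in one host. Establish product formation by LC–MS/MS, then delete genes singly and verify any combined removals.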